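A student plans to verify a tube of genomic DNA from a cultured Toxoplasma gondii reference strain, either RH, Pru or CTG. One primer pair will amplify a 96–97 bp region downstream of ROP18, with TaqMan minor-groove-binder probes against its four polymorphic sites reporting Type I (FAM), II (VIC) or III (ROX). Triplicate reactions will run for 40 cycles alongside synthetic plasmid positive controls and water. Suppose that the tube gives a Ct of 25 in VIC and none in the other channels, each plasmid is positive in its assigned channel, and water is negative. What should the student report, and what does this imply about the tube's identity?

The student should report Toxoplasma gondii DNA with the Type II allele at the locus downstream of ROP18, with a VIC Ct of 25, no FAM or ROX signal, and valid controls. Of the three candidates, this identifies the tube as Pru, because RH is Type I and CTG is Type III.

A Ct of 25 is a clear positive, well within the 40-cycle run. Each plasmid was detected in its assigned channel, so the silent FAM and ROX channels cannot be blamed on failed probes. The negative water control argues against contaminated reagents.

Since the three amplicons are nearly identical, it is reasonable to ask whether the VIC probe could be binding the wrong type. Minor-groove-binder probes are short, so even one mismatch substantially weakens binding. More decisively, if the tube held RH or CTG, its amplicon would be a perfect match for the FAM or ROX probe, and that channel would be positive. Cross-binding might add a weaker second signal, but it would not produce a clear mismatched signal while a working, perfectly matched probe stayed silent for 40 cycles. It therefore cannot reasonably explain this result.

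One locus is sufficient here because the task is to distinguish three known strains, each carrying a different allele. The tube can be recorded as Pru (Type II).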